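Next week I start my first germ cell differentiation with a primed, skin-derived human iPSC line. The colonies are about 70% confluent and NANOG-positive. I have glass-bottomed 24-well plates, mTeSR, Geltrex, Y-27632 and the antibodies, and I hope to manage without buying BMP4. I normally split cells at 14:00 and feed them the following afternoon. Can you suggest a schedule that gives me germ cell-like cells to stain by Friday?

The customary routine is to let cells settle overnight and introduce matrix at the first feed, but that is too late for germ cell fate. You would get epiblast-like cysts or amniotic tissue instead. A same-afternoon overlay gives mixed cysts, in which amnion-like cells induce germ cell-like neighbours.

On Tuesday, coat your wells with 1% Geltrex at 37°C for at least an hour. At 14:00, plate 30,000 single cells/cm² in mTeSR with 10 µM Y-27632. Come back at 16:00, which is the visit that matters most, and carefully swap in cold-mixed mTeSR with 4% Geltrex and the same concentration of Y-27632. At 14:00 on Wednesday, replace this with 4% Geltrex medium lacking the inhibitor, and do so again on Thursday.

Fix on Friday afternoon and count cells carrying TFAP2C, SOX17 and NANOG together as a proportion of all nuclei. Small clusters totalling a few percent are a normal result. Two hours works in several lines but has not been finely optimised, so include 12-hour and 24-hour additions to check yours.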